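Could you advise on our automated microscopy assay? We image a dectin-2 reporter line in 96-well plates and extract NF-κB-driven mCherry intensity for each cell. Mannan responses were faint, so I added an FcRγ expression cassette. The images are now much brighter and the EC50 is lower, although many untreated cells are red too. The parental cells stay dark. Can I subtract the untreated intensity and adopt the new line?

Hold off, because your sensitized receptor is probably recognizing the culture's own glycans. Evidence for this is limited, so test it. Grow cells in 25 mM mannose, 25 mM galactose or plain medium for about 48 hours, letting old mCherry decline, then image after a 16-hour mock stimulation. Dimming specific to mannose, the competitor, supports recognition, provided mannose spares an unrelated pathway.

Subtraction leaves cell-to-cell spread intact, so a brighter line with a lower EC50 can distinguish doses less well. Before switching, compare the lines' channel capacities, the maximum mutual information between dose and single-cell intensity.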